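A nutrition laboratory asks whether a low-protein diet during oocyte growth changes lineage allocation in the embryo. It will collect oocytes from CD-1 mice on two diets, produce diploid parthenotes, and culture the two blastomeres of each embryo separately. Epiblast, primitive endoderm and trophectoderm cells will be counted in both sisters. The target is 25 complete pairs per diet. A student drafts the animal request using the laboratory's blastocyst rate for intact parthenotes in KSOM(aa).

Question 1. Would the rate for split fertilized embryos be a safer basis?

No. KSOM(aa) can support both of those groups while most split parthenotes fail. Either rate could greatly overstate the yield, and widespread arrest could obscure any effect of diet.

Question 2. What should happen before the request is finalized?

The student should pilot SAGE 1-Step against at least one other medium, such as the single-step IVF medium Global. Each should receive about 25 split parthenotes from shared activations, with intact controls. Media are judged by the fraction of pairs forming two blastocysts at 72 hours. The known failure comes from one laboratory using B6C3F1 oocytes, so CD-1 yield must be measured directly.

Question 3. How does the pilot determine the number of oocytes?

Each diet needs 25/(a × s × q × r), where a is the diploid 2-cell fraction, s is pair survival after splitting, q is the lower confidence bound on the two-blastocyst fraction, and r is pair recovery through imaging. Both diets should use the same medium, with yield checked for each.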